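A sedimentation assay is meant to reveal whether the enzyme CaMKII forms clusters, by spinning them into a pellet. The moderate spin suited to its alpha form leaves most beta clusters suspended, probably because they are smaller or looser. Beta seems unable to cluster until it is spun much harder.

Brain-slice mapping is meant to identify the neurons that an incoming pathway drives directly. Experimenters lower the current to avoid network-wide bursts, which a few excitable cells probably ignite. In auditory cortex, however, most direct targets seem to need more current than the bursts do, and so go uncounted.

In both, the readiest responders determine the strength of the test, and the others appear incapable.

Exercise.

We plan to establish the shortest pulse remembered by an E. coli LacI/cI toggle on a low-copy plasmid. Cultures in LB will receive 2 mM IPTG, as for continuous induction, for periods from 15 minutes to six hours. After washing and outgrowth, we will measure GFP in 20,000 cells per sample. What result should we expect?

Solution. A setting that suits the least demanding case is being applied to all, so harder cases may stay at background. The IPTG concentration corresponds to the spin or current, long exposures to the ready responders, and short exposures to the missed clusters or neurons. Expect memory to appear only after some hours, inviting the mistaken conclusion that the circuit cannot act faster.

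The analogy cannot supply the size of the error. As a particular fact about such toggles, 10 mM can switch a third to a half of cells in 30 minutes, probably through quicker repressor inactivation, while 5 mM may still fail.

Concentration and duration must therefore vary together. Test 2, 5, 10 and 20 mM for 15, 30 and 60 minutes, plus a duration known to work. Whereas strong currents call for burst suppression, high doses call for a growth check and a pulsed construct without the feedback repressor, which should finish off. Wash twice, allow several doublings, and report each minimum with its dose and switched fraction.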